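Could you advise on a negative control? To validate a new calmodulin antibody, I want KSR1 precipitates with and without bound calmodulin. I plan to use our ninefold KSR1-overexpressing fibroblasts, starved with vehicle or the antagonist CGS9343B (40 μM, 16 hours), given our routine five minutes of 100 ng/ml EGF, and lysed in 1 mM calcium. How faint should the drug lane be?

Your routine includes an activation step, which may itself change the binding that you want as a standard. When activation pulls partners apart, inhibiting it can keep them together.

Expect your controls to come out reversed. In these cells EGF dislodges calmodulin from KSR1 within a minute, leaving the vehicle lane almost empty. CGS9343B prevents this without affecting resting binding, so its lane stays strong, even after hours of precipitation. You could end up rejecting a good antibody.

Using an established antibody, first confirm the loss at 0, 1, 5 and 10 minutes of EGF alone. Then check vehicle and drug with and without EGF, normalizing to precipitated KSR1. Only stimulated vehicle should lose the band. For the validation itself, use resting cells as the positive, and resting cells lysed and washed in 1 mM EGTA as the negative.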